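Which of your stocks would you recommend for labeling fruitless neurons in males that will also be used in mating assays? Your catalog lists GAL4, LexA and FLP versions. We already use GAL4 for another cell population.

I'd recommend the LexA version, fruP1-LexA, with a reporter such as 13XLexAop2-myr::GFP. It works independently of GAL4, so you can label your other population with a red UAS reporter in the same male.

Choose fruFLP instead if you want only the cells in your GAL4 population that also express fruitless. Paired with a UAS reporter containing an FRT-flanked stop cassette, it labels that overlap, although excision is permanent and so includes cells that expressed fru earlier in development. It also partly reduces fru function, so check your cell counts against FruM staining in males without the insertion. I'd use fru-GAL4 only in separate flies, because two GAL4 drivers would activate the same UAS transgenes.

For the mating assays, I'd set things up this way:

1. Keep the fru insertion heterozygous over a wild-type allele. The commonly used knock-ins disrupt male-specific FruM production, so homozygotes, or males carrying two different insertions, can have severe courtship defects. Heterozygotes generally court normally.

2. Cross about ten virgins carrying your GAL4 and reporters to five balanced LexA males, and select non-balancer sons. Make sure those sons inherit a functional white gene on the X from their mothers, since white mutants see and mate poorly.

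3. Stain about five brains first, alongside reporter-only controls, to check coverage and leak. The LexA and GAL4 patterns overlap extensively but aren't identical. If you use GAL80, check the activation domain, because it represses LexA::GAD but not the VP16 or p65 versions.

4. Collect males at eclosion and house them singly for four to seven days at 25°C on a 12:12 light cycle. Avoid CO2 for at least 48 hours before testing.

5. Compare 20 to 30 males per genotype with driver-only and reporter-only controls in a matched background, using wild-type virgins at the same time of day. Score courtship for ten minutes and copulation over thirty.

If you number the males and dissect them afterward, you can match each fly's labeling to its behavior.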